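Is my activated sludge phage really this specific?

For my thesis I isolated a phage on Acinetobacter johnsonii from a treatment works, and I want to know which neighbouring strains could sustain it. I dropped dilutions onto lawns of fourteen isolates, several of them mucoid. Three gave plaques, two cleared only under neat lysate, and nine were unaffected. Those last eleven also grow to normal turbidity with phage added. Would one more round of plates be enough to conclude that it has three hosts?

Best answer: More plates would repeat any bias that agar introduces. Some phages reproduce in liquid on strains where they never plaque, and the culture can turn fully cloudy meanwhile. This is known from A. baumannii. How often it happens in your species is uncertain, so test the eleven directly, using one of your three plaquing strains as the detector.

Inoculate triplicate 6 ml broths 1:100 from overnight cultures and add roughly 10^4 PFU/ml. Shake at your usual growth temperature for three days, subculturing 1:100 each day. Filter samples before each subculture and at the end, and count plaques on the detector. Run a known host, phage without cells, and cells without phage too, the last because resident prophages could fool you.

Two subcultures reduce your input to about 1 PFU/ml, and a 5 µl drop needs around 200 PFU/ml to show anything. Persistent counts well above carryover, with clean controls, therefore demonstrate replication. Recheck late or lone positives from your original lysate in case they are mutants. If phage survives only on the known host, write "no infection detected". Report plate and broth findings separately.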